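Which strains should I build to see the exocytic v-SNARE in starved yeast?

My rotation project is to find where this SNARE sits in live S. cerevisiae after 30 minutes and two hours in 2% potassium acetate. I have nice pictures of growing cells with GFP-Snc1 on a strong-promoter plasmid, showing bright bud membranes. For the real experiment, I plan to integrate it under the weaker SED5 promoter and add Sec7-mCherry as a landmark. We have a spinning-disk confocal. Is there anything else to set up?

The move to a weaker promoter matters more than it seems. Your bright buds come largely from overexpression. At low expression, GFP-Snc1 is already faint during growth, and in acetate it becomes diffuse in nearly all cells. Tandem GFP will not rescue it. You could conclude that hardly any compartment carries the v-SNARE, although the paralog Snc2 stays bright on a remodeled trans-Golgi network (TGN). The reason for the difference is unknown.

1. Tag SNC2 with one N-terminal GFP at its own locus under the SED5 promoter. Build your planned Snc1 strain as a comparison.
2. Mark the TGN with the integral membrane protein Drs2, carrying three C-terminal mCherry copies. Leave GFP on Snc2, because its mCherry fusion is dim. N-terminally tagged Tlg2 is an alternative for the early TGN. Starvation lowers Golgi PI4P and releases clathrin and PI4P sensors, so Sec7, which is also peripheral, would need validating in starved cells.
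3. Inspect growing cultures. Snc2 should label mostly internal structures and the necks of large buds, with about five TGN puncta per cell.
4. Image both of your time points. Drs2 should gather into one to three bigger foci, tending toward fewer later, and a small minority of cells will have none.
5. For each channel, divide the number of cells with foci by the number examined. Only then measure overlap. Both Snc2 and Drs2 overlap with Tlg2, but you must confirm that they overlap with each other.
6. Acquire whole-cell stacks roughly every ten seconds. Overlap shifts over time, with Tlg2 arriving and leaving before Drs2. Snc2 also labels small structures and occasionally touches CUPS, the Grh1-positive compartment.

This guidance comes from one background in one medium, for up to about three hours, and the SED5 promoter only approximates native expression. If you change the stress or promoter, compare both paralogs again.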